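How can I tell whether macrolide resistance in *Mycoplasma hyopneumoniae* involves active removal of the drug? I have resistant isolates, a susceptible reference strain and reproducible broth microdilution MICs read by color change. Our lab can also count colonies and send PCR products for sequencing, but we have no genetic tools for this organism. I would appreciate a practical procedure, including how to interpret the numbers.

Measure each MIC with and without reserpine at a final 5 µg/mL, and verify that this dose alone leaves growth unaffected. Avoid the 20 µg/mL customary elsewhere. It inhibits this species, and since your endpoint reports acid production, sluggish wells can be misread as evidence of efflux. The lower dose can still produce very large shifts.

1. Set up about 10⁶ CFU/mL without antibiotic at 0, 5, 10 and 20 µg/mL reserpine. Match the solvent throughout.
2. Read when the control turns, usually near 48 hours. Select the highest concentration showing no delay. A culture that catches up later has failed. If 5 fails, work downward.
3. For the reference strain and representative resistant isolates, count colonies on drug-free agar every 24 hours for 96 hours. Treated and untreated curves should coincide. If you are rushed, run MICs at 5 µg/mL meanwhile and accept them once this check passes.
4. Prepare paired macrolide series. For 5 µg/mL, dilute 1 mg/mL reserpine in DMSO 1:100 in medium, and let 100 µL of this make up half of each 200 µL well. Give the comparison series the same 0.5% DMSO. Every isolate needs reserpine-only and solvent-only wells.
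5. Calculate MIC without reserpine divided by MIC with it. A reproducible value of at least four suggests efflux.
6. Sequence 23S rRNA domain V. Without a target mutation, MICs may fall by tens to several hundredfold, approaching susceptibility. With a mutation at position 2058 (*E. coli* numbering) plus efflux, they may move just two- to fourfold and stay high. A target mutant that does not move is a useful check against nonspecific inhibition.

The dose has a narrow evidence base, so recheck tolerance with field isolates or a different medium. Reserpine acts on several pump families and may block them incompletely. A shift cannot identify the transporter, and its absence cannot rule one out.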